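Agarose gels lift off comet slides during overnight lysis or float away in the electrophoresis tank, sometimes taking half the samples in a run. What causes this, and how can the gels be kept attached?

The usual cause is a missing or incompletely dried base coat, since low-melting agarose barely grips bare glass. Clean slides in ethanol, dip them in molten 1 percent normal-melting agarose in water, wipe the backs and dry them overnight to a clear film. Store them with desiccant.

If the slides are already coated that way, check the following.

- The sample gel may be too dilute. Mix one part cells with nine parts 0.8 percent low-melting agarose at 37°C, keeping the final concentration near 0.7 percent.
- Removing the coverslip may be loosening it. Set about 70 µl under a 22 mm coverslip for 10 to 15 minutes at 4°C, then slide the coverslip off sideways.
- The solutions may be too warm or poured too roughly. Chill them to 4°C, lower slides in flat and never pour onto the gels.
- Long alkaline lysis may be weakening the bond. One to two hours is enough for most alkaline comets, provided all samples are treated alike.

To find the culprit, run cell-free gels on old and freshly coated slides through short and overnight lysis. Gels that float off intact point to the coating, while torn or crumbling ones point to weak agarose. If losses continue, switch to commercial comet slides or the hydrophilic side of GelBond film. Put each sample's duplicates on separate slides so that one failure doesn't cost you a data point.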